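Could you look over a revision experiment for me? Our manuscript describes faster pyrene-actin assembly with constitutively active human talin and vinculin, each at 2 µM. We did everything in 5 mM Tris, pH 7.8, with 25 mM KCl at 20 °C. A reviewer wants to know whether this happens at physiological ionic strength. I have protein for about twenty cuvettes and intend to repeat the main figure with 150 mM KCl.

Spend that protein on a test that matches cellular temperature and pH along with the salt. In your present buffer, expect charge screening to extinguish nucleation well before 150 mM. Warmer, neutral conditions favor actin assembly and can support strong stimulation at 100 mM, so your plan risks handing the reviewer a false negative.

Prepare MOPS at pH 7.0, adjusted at 37 °C, with 100 mM KCl, 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT. The ionic strength, ½Σcz² over concentrations c and charges z, is about 110 mM. Prewarm everything and find an actin concentration with a measurable lag, starting near 1.5 µM.

Run actin with neither protein, each one and both. Report each maximum slope divided by that of actin in the same conditions. Reserve cuvettes for your original low-salt recipe that day, to establish that these aliquots work.

If the warm reaction is positive, use the remainder for profilin, which should cut nucleation considerably, and for 125 and 150 mM KCl. Survival at those concentrations is uncertain, so claim only the range you measure.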